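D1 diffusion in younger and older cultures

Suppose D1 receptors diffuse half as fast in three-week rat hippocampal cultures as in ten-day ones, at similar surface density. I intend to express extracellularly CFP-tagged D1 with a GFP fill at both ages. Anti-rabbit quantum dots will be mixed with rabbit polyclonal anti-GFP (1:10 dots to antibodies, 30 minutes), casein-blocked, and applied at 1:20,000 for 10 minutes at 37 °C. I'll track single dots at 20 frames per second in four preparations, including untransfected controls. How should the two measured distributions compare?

Quantum dot tracking of receptors was largely worked out on dissociated neurons like yours. It relies on an accessible extracellular tag, thin processes near one focal plane and sparse labels that follow the receptor. Both ages offer those. Your antibody recognises CFP, while the GFP fill is out of reach inside intact cells.

The main concern is crosslinking, since each dot can carry several polyclonal antibodies. To erase or inflate a twofold difference, it would have to immobilise much of the labelled population or act very differently at the two ages. Assuming a roughly micromolar dot stock, you are briefly applying tens of picomolar dots and subnanomolar antibody at most, which is unlikely to build extensive networks. Dilution won't stop one dot catching two receptors, but membrane diffusion depends only weakly on the size of such a small complex, and similar surface density makes that effect similar at both ages.

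Older cultures also have more synapses, whose narrow clefts can hinder a bulky dot. That would matter if the slowing arose mainly inside clefts, but D1 is largely extrasynaptic or perisynaptic, so you should sample the relevant population.

I would expect two broad, overlapping distributions, with the three-week median diffusion coefficient about half the ten-day value, a leftward shift of roughly 0.3 on a log10 axis. The older cultures will probably also have more tracks below your immobility threshold, and untransfected controls should be nearly bare. Absolute coefficients may run somewhat low, but your protocol should recover the age difference.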